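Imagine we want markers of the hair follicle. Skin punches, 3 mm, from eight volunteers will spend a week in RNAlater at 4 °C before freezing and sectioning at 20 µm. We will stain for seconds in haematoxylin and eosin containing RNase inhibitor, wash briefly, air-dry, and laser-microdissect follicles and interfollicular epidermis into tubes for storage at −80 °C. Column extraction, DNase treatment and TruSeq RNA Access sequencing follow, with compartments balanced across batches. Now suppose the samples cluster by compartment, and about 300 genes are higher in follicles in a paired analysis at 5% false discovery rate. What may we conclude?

My first thought is whether the handling could manufacture a difference between compartments. A week in RNAlater at 4 °C is within normal use, although the salt can make cryosectioning awkward, and aqueous staining gives RNases a brief opportunity. To explain the result, degradation or low input would have to affect one compartment consistently and reshape the measurements of hundreds of genes. Both come from the same punches and undergo the same staining, batches are balanced, and RNA Access capture tolerates fragmented RNA. I would compare fragment sizes and library complexity, but I expect any such effect to be small beside the biological difference between these tissues.

Next I wonder what the laser actually collects. A 20 µm section can include some sebaceous gland or dermis alongside the follicle, and a transcript nearly absent from epidermis needs only a little carry-over to look enriched. That could plausibly account for some individual hits, particularly sebaceous lipid genes or collagens. It is unlikely to account for most of them, because follicles are readily recognised and their cells should supply most of the captured RNA. Finding expected genes such as KRT75, KRT17 and SOX9, depending on the depth sampled, would support that reading.

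I would conclude that the dissection recovered distinct expression profiles, and that these roughly 300 genes are enriched in follicles relative to interfollicular epidermis across the volunteers. The threshold implies that about 15 or fewer are expected to be statistical false positives. They make a sound list of candidate follicle markers, although the comparison does not establish their absence from other skin structures. I would prioritise genes with large, consistent differences and little epidermal expression, then localise the best by in situ hybridisation or immunostaining.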